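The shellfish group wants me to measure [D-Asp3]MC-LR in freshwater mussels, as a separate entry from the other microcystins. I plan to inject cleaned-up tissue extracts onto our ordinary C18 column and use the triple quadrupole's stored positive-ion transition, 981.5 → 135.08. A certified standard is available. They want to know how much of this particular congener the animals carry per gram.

That transition also counts dmAdda variants, isomers short of an Adda backbone methyl. They overlap the analyte on polar-embedded C18. For mussels and my column that isn't established, so I'll compare tissue extracts with the standard, looking for 553.3, 361.2 and 585.3 rising together under the peak. If they're absent at adequate sensitivity, I'll proceed. Otherwise 539.3 is worth trying, once a [Dha7]MC-LR standard shows that this other source of 539.3 separates. Wherever the trio appears, the group gets an isomer sum until I've validated a selective transition.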